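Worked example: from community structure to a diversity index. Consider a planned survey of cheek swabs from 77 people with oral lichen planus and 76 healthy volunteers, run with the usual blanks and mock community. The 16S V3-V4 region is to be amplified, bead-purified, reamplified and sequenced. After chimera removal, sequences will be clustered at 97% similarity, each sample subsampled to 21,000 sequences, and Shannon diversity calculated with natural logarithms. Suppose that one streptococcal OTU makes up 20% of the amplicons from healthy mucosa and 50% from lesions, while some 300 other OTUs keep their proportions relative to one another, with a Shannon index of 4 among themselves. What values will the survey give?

Shannon diversity separates exactly into two parts. If the streptococcal OTU has proportion p, then H = −p ln p − (1 − p) ln(1 − p) + 4(1 − p). For healthy mucosa, this gives 0.322 + 0.179 + 3.200 = 3.70. For lesions, it gives 0.347 + 0.347 + 2.000 = 2.69.

One possible distortion is that the dominant OTU uses up reads, hiding rare taxa. Of 21,000 sequences, about 16,800 remain for the other OTUs in healthy samples and 10,500 in lesions, averaging 56 and 35 reads per OTU. Some of the rarest may be missed, but they contribute little to the index. The downward bias is roughly the number of OTUs divided by twice the depth, or 300/42,000 = 0.007. Even several times that would be negligible beside a difference of 1.

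Two rounds of PCR could also shift proportions through unequal efficiency or plateau effects. However, the stated percentages already describe amplicons, so such bias affects their relation to cell counts and leaves this calculation intact. Residual sequencing errors might add a few hundredths after chimera removal and 97% clustering, similarly in both groups.

The survey should give Shannon values of about 3.7 for healthy mucosa and 2.7 for lesions, equivalent to roughly 40 and 15 equally abundant OTUs. The fall of about 1.0 comes entirely from reduced evenness and requires no loss of taxa.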